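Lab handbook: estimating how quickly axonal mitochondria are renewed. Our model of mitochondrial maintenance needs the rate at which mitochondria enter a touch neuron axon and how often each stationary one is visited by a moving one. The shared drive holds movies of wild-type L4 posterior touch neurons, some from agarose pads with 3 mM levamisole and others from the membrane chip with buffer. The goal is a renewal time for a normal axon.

1. Sort the movies by immobilization, and fit the model only to drug-free recordings. Pooling seems to add precision, but levamisole roughly doubles the moving fraction. It also makes encounters with stationary mitochondria more frequent, so renewal may look too fast.

2. Do not rescue treated movies by halving everything. Anterograde speed goes the other way, falling by about a quarter. Entries can outnumber exits about twofold under either method, so agreement in that ratio does not justify pooling.

3. Calibrate with stage-matched worms given chip alone, drug alone and both, at constant chip pressure. If the combined group follows the drug-only group, the drug is responsible. If it follows the chip-only group, suspect the mounting. This check matters because the evidence covers one neuron type, stage and dose.

4. Fix the region, movie length and threshold, since each affects the counts. At three frames per second, require at least 0.6 μm over five frames. Check in every group that jitter stays below this and that small, faint movers are equally visible.

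5. Calculate the inputs separately for each animal, because they respond differently. Moving fraction is movers divided by total. Flux per hour per 100 μm is 100 × movers / (hours × micrometers observed). Split flux and speed by direction, and count entries, exits and encounters per hour.

6. Test the calibration fractions by analysis of variance with corrected pairwise comparisons. About 15 worms per group is a reasonable start for a twofold effect. Flux is noisier, so set its sample size from pilot variance.

7. State the preparation beside the renewal time, since restrained worms may differ from crawling ones. If a later comparison requires levamisole, match dose and exposure across groups and keep those results out of the baseline.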